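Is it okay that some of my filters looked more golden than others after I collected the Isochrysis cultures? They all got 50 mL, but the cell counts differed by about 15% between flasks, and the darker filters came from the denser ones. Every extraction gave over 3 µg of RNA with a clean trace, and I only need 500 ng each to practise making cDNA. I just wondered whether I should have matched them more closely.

Yes, that's fine, and you didn't need to match them more closely. Isochrysis gets its golden colour largely from fucoxanthin, so more cells in the same 50 mL make a darker filter, just as you saw. A 15% difference between flasks is ordinary, and using 500 ng of RNA from each evens out the input anyway. With clean traces and over 3 µg, you have enough for about six reactions per sample.

For the cDNA, treat the RNA with DNase if that wasn't part of the extraction, and measure the concentration afterwards. Divide 500 by the concentration in ng/µL to get the volume you need, so a sample at 100 ng/µL takes 5 µL. If that comes to less than 1 µL, dilute a little first so you can pipette it accurately. Bring all the samples to the same volume with nuclease-free water and add a master mix made with about 10% extra, usually for a 20 µL reaction. Follow your kit's temperatures, since they depend on the enzyme. A mixture of oligo(dT) and random hexamers is a good general choice for priming.

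Include a control without reverse transcriptase to reveal leftover genomic DNA, and a water control for contamination. To see whether the synthesis worked, dilute the cDNA five to tenfold and use 1 to 2 µL in a PCR for a housekeeping gene such as actin. You want a product from the cDNA and none from the controls. Don't bother putting the cDNA on a NanoDrop, because leftover nucleotides and primers dominate the reading.

Keep the RNA on ice while you work, and store the rest at −80 °C in a few aliquots so each practice run gets a fresh tube. The cDNA will keep at −20 °C.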